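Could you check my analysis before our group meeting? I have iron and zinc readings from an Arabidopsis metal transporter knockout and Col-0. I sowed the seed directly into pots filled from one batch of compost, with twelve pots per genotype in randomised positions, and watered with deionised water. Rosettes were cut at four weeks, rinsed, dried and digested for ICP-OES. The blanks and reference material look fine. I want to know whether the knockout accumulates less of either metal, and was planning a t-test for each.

Your planned tests suit this experiment. The thing I check first in such comparisons is whether the plants grew on bought MS powder. Some of it contains citrate, which is no part of standard MS and can depress iron and affect zinc unequally across genotypes. Plants grown that way call for a baseline mixed from separate salts, alongside deliberate citrate additions. Yours went straight into compost and received only water, so no MS premix ever reached them and those extra plates are unnecessary.

1. Subtract the blanks and convert each reading to micrograms per gram of dry tissue.
2. Use one value per pot, which gives twelve replicates for each genotype.
3. Plot the values, and take logarithms if the spread grows with the mean.
4. Run Welch's t-test for iron and for zinc, applying a Holm correction for the two tests.
5. Present each difference with its confidence interval.

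At the meeting, name the compost and the watering regime, and state your conclusion for four-week-old rosettes grown that way.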